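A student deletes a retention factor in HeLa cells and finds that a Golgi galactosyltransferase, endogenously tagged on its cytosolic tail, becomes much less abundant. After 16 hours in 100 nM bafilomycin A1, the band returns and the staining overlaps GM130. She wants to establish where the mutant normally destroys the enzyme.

Blot lysosomes isolated without bafilomycin, comparing untreated cells with cells given lysosomal protease inhibitors.

**1. Why can her images not settle this?**

Bafilomycin also neutralizes the Golgi and apparently blocks exit from it, so an enzyme bound for lysosomes can be rescued before it leaves. This block is inferred from localization, and its strength varies.

**2. How should she prepare the samples?**

She should feed wild-type and mutant cells dextran-coated magnetite for 24 hours and chase for 24 hours. One set stays untreated, while another receives E64d, leupeptin and pepstatin A for the final 24 hours. She then homogenizes without detergent, captures lysosomes magnetically from the postnuclear supernatant, and checks for Golgi and endoplasmic reticulum contamination.

**3. What would indicate delivery?**

After normalizing to LAMP1, she should look for extra enzyme and small tagged fragments in mutant lysosomes, using long exposures. Staining can miss digested protein. Digestion can even push the blot signal below wild-type levels, so a rise with inhibitors is especially informative. Finding nothing remains inconclusive.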